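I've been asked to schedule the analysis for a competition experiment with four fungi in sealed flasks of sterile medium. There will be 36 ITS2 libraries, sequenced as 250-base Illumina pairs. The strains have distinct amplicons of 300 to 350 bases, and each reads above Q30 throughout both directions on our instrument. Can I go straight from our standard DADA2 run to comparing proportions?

I'll be calculating shares after a quality screen, which would mislead me if it rejected one competitor preferentially. That happens in ITS2 work when a genus's reads degrade partway along. It can vanish during filtering and merging, and sliding-window trimming is needed to bring it back.

But that requires a taxon with bad tails, and these flasks hold only four strains that read well to the end. At Q30, 250 bases carry just 0.25 expected errors, far below the limit of two, and overlap is ample.

I'll schedule one ordinary run, with primer removal, filtering at truncLen=0, truncQ=2 and maxEE=c(2,2), denoising and merging. The statistics can follow directly.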